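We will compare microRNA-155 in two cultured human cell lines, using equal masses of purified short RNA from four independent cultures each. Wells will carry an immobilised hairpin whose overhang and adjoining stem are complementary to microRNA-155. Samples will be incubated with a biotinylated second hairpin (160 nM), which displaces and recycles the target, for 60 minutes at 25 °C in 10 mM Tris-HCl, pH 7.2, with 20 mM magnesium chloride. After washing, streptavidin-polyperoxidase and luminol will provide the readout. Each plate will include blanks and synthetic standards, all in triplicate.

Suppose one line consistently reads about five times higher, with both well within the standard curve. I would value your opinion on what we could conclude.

You could conclude that one line contains about five times more microRNA-155 per unit mass of short RNA, provided that the ratio comes from concentrations read off the standard curve.

Could unrelated microRNAs be opening the hairpin instead? They would have to bind the overhang and then displace the stem through a run of matching bases. Unrelated sequences do this very poorly, and human microRNA-155 has no abundant near-identical relative. To create a fivefold gap, such weak reactions would have to dominate the signal and differ greatly between the lines, which is implausible here. With equal RNA inputs, four independent cultures and readings well within the calibrated range, the comparison is sound.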